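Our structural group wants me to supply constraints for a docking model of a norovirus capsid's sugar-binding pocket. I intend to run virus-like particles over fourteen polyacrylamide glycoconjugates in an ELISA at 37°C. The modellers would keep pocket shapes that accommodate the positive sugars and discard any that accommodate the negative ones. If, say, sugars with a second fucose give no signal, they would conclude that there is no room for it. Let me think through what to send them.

The discard rule worries me most, because it turns every blank into a physical claim about the pocket. Canine norovirus C33 particles can bind Lewis b on human serum albumin (HSA) while reading negative on polyacrylamide. A few experiments also show them binding H types 2 and 3 weakly at 4°C despite blanks at 37°C. Whether our strain does likewise is unsettled, but one false exclusion could throw out the correct model.

I'll therefore order HSA versions wherever they exist and run both sets together. That doubles the reagents to recover an occasional ligand, which is worthwhile here. When a pair disagrees, I'll count the hit provided unrelated glycans on the positive carrier stay blank. Negatives get another run with incubations at 4°C. Phenotyped saliva at 1:1,000 will check the overall pattern, although its mixed glycans cannot identify an exact ligand.

The modellers will receive the hits as constraints, labelled by conjugate and temperature. I'll list the remainder as no binding detected under the named conditions, and ask them to drop the discard rule.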